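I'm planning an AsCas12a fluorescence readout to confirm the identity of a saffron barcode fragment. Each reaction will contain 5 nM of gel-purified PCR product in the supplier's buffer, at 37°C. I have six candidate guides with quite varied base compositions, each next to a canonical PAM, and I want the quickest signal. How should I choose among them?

Sensitivity is the usual worry without amplification in the tube, but 5 nM target is ample.

Your job resembles those where a fixed supply of something must reach its intended user through a crowd, which can take up much of it. A bacterial signal, for example, barely colours a densely grown fungus, possibly because each cell gets too little. For Cas12a, the crowd is abundant unrelated DNA. It delays guides unequally, even at equal numbers of decoy sites, tending to spare purine-rich, low-GC seeds and to slow uracil-rich ones most.

That requires plenty of other DNA, however, and after gel purification your target is nearly all the DNA present. A clean-buffer comparison therefore represents your real assay. Run all six guides in triplicate on the purified product, subtract the no-target controls, and take the one that reaches half its plateau fluorescence soonest.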